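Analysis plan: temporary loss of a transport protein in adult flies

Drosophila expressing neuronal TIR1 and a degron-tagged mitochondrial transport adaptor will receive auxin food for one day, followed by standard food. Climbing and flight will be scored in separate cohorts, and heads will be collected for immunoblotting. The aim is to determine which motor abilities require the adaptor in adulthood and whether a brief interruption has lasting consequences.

Selecting affected abilities on the day the food changes could wrongly clear one that fails later. Neurons might keep working on mitochondria already delivered, while the adaptor may remain depleted on standard food. One ability could then worsen as the other improves.

The primary step will therefore be to estimate separate onset times for climbing and flight under continuous feeding, with starts staggered to equalise age at testing. Evidence for such delays in worms is narrow and supplies no timings for flies, so sampling will cover 1 to 24 hours and continue daily if either ability remains intact.

Immunoblots will define the total period of low adaptor, including time off auxin. An ability whose delay falls within that period will be flagged for possible decline.

Both abilities will be compared with age-matched controls at withdrawal and 24 and 48 hours later, or longer if onsets require it. Each will be reported as unaffected, recovering, persistently impaired or delayed in onset. Untreated tagged flies with and without TIR1 will reveal leakiness. Defects will not be called irreversible while the adaptor remains reduced.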